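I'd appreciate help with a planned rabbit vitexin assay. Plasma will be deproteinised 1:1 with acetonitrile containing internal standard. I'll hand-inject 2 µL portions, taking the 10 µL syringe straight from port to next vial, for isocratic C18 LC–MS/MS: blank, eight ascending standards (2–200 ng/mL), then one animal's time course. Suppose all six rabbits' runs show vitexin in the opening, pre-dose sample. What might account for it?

Let's write out the injection order, because the detector responds to whatever vitexin reaches it, regardless of which vial it came from. We run the blank, climb to 200 ng/mL, and then inject the pre-dose sample with an unrinsed syringe. Just 1% carryover would match our lowest standard. That is only 0.02 µL of a 2 µL injection, while the needle alone holds roughly several tenths of a microlitre. Even with vitexin-free plasma, we would expect a peak in every run. The opening blank cannot reveal this because it precedes the standards, and their ascending order hides it within the curve.

Could the rabbits really have vitexin in their blood? Plant feed can contain it, but oral absorption is poor and clearance fairly rapid, so measurable levels in all six are less likely than syringe residue. We could also imagine a contaminated internal standard or a coeluting plasma component, but those should also appear in blank plasma processed with internal standard and injected first.

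Our likeliest explanation is therefore carryover from the top standard in the syringe, possibly with some from the injection port. We can confirm it by injecting solvent straight after that standard, and a fresh pre-dose extract before any standards using a clean syringe. The solvent should show a peak and the extract should not. We need a fresh extract because the needle may have contaminated the original vial. Then we should rinse the syringe and port repeatedly with aqueous acetonitrile or methanol between injections, and require a clean blank after the top standard. We shouldn't subtract the pre-dose peak as a baseline, since carryover changes with each preceding injection.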